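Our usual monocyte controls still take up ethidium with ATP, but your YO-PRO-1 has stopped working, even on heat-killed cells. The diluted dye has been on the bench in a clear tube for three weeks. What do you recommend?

Discard the diluted YO-PRO-1 and make a fresh dilution from frozen stock. It has most likely deteriorated through light exposure, prolonged storage in water and adsorption to the tube. Heat-killed cells should stain without any P2X7 activity, and your ethidium result shows that the monocytes and ATP are working.

1. Thaw the DMSO stock completely in the dark, mix, and dilute to a final 1 to 2 µM in assay buffer. Use polypropylene, since cyanine dyes stick to glass.
2. Test old and fresh dye on heat-killed cells for ten minutes, alongside an unstained sample. Bright staining with only the fresh dye confirms the cause.
3. If neither stains, check that you are using 488 nm excitation and the FITC channel, around 530/30 nm. Ethidium uses a different detector, so verify the green one with beads or a FITC-stained sample.
4. If the channel works, the stock is suspect too, so use a new vial. Send us the lot number if properly stored stock has failed. Ethidium will serve meanwhile, although uptake rates aren't directly comparable between dyes.
5. Once dead cells stain brightly, repeat your monocyte assay with vehicle, ATP, and ATP plus a P2X7 antagonist.

From now on, keep small stock aliquots dry and dark at −20°C, and make each day's working solution in a foil-wrapped tube.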